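When you rescore alignments of SCOP sequences to Pfam domains on fold-critical residues, those forming the structural core, HMMER3 local's wrong hits look more significant than HMMER2 glocal's. With permissive reporting, about four-fifths of HMMER3's reported wrong-superfamily hits pass a fold-critical E-value cutoff of 0.1, against about half of HMMER2's. A shared cutoff of 0.1 therefore admits many wrong hits and holds the programs to different standards.

To pass the same fraction of reported wrong hits in such searches, expect HMMER3 to need a cutoff roughly 100 to 1,000 times stricter. The gap is far larger for the ratio of the fold-critical E-value to that of the remaining residues. Equal fractions are not equal counts, however. HMMER2 reports about three times as many wrong hits, so it passes more at 0.1, although HMMER3 passes more at 1e-6.

Differences in alignment mode and score statistics may explain the gap. Alternatively, the programs may report different pools of hits, with weak ones diluting HMMER2's and unrecognised relatives among HMMER3's strongest. Separate calibration makes sense either way.

To calibrate, run a few hundred sequences of known superfamily through both programs with your settings, and rescore. Map each superfamily to all its domain models and treat hits to other models as wrong. Inspect the strongest of these for real relatedness, so that you do not tighten cutoffs against true homologs. At each candidate cutoff, record the fraction of wrong hits passing, wrong hits per query and right hits lost. One possible starting point is 3.5e-4 for HMMER2 and 1e-6 for HMMER3. Each passes about a tenth of that program's wrong Pfam hits reported up to E = 20, which still leaves HMMER2 with about three times as many.

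The gap is not established for ordinary E-values, HMMER2 local mode, queries without known structures, or other libraries and reporting settings. There, run the same count on the closest labelled examples, and keep a shared cutoff if verified errors are similar and acceptably few. Ranking one program's hits by fold-critical E-value needs no calibration.

Before comparing or merging fold-critical hits from the two programs, choose an error target, either a fraction of wrong hits passing or a count per query, and give each program its own cutoff to meet it.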